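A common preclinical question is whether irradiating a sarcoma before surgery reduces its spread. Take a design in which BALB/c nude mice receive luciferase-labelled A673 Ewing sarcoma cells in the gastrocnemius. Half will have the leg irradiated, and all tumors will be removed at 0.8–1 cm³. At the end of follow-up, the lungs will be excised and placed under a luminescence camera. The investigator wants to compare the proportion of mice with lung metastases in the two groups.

A lung registers on the camera only when its tumor cells send out enough light to exceed background. In BALB/c nudes with A673 tumors grown in muscle, roughly half of untreated mice develop microscopic lung metastases that imaging misses. Athymic nudes are affected about as often, but their lesions are larger and glow in excised lungs. In the present design, the camera would count affected mice as clear and could conceal a benefit of radiation.

Score the lungs on hematoxylin and eosin sections, including those that are dark and look healthy. Because results differ between laboratories, begin with a local comparison.

1. Confirm that the cells emit light with luciferin.
2. Image the excised lungs of about ten untreated mice, then fix and section every one.
3. If dark lungs contain tumor, keep sections as the primary endpoint and stain the lesions for luciferase. If the label has been lost, relabel the cells before trying imaging again.
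4. If the readouts agree and several lungs are positive, imaging can serve. Continue to section some dark lungs, including irradiated animals' lungs, since a treatment that shrinks lesions could hide them.
5. If all sections are negative, or a glowing lung shows no tumor, cut further levels. If both readouts stay negative throughout, reconsider the model.

With sections as the endpoint, take the control incidence a from your own slides, choose the treated incidence b that you need to detect, and call their mean m. For 80% power at two-sided 5% significance, each group needs approximately

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

A fall from 50% to 25% calls for about 58 mice per group. Budget from the outset for sectioning the lungs of all of them.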